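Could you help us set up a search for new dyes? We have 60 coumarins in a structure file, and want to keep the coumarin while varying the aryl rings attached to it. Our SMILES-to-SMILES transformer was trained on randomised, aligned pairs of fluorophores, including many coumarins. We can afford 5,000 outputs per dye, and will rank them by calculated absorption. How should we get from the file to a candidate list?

The usual fear is that a generator won't know dye chemistry, but yours was trained on fluorophores, coumarins included.

I'd think more about having to turn each molecule into a sequence, when you want one part kept and another changed. Aligned training examples often begin alike, and a model that writes from left to right probably learns to repeat beginnings and make its changes later. Whatever happens to be written first then gets sheltered.

A default export may well start in an aryl group. You would get that group back on altered ring systems, and spend your absorption calculations on molecules that are no longer coumarins. The evidence comes from ligands and is limited, so for dyes this is a suspicion to test.

Write the coumarin first. Match it with a substructure query, shuffle the numbering repeatedly with RDKit's RenumberAtoms, and export with canonical=False. Use _smilesAtomOutputOrder to choose one string per dye that opens with the core atoms, or finishes them soonest if branches always intervene. Sample at temperature 1.2. If you control the decoder, supply the opening core tokens as already generated, making sure that the aryl positions stay free to change.

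Before the full run, try a few dyes as canonical, randomly rooted, core-first and forced-prefix inputs, with both sampling and beam search at your real budget. Adopt core-first writing if more outputs keep the coumarin and more of your other known dye scaffolds reappear.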